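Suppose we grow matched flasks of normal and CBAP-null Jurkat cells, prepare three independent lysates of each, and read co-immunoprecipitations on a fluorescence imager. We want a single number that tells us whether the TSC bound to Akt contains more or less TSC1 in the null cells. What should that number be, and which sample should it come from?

Start with what a band represents: the sum over everything the antibody captured. Let f be the fraction of TSC2 bound to Akt, b the TSC1 per TSC2 in that fraction, and u the corresponding value for the rest. An ideal TSC2 pulldown reports

R = f × b + (1 − f) × u.

If f and u stay fixed, a change in b moves R by only f times as much. For illustration, take f = 0.02 and u = 1. Doubling b from 0.5 to 1 then moves R from 0.99 to 1.00.

An Akt pulldown leaves out the unbound complexes, so its TSC1/TSC2 signal tracks b directly and would double.

In Jurkat cells, CBAP knockout does raise TSC1 in pan-Akt pulldowns while TSC1, TSC2 and TBC1D7 pulldowns stay unchanged. Dilution of the kind modeled here is the probable reason, though it has not been proved.

Therefore, precipitate with pan-Akt, subtract the IgG background, and quantify Akt, TSC2 and TSC1. Verify that TSC2/Akt is steady, then report the null cells' TSC1/TSC2 divided by that of the normal cells.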